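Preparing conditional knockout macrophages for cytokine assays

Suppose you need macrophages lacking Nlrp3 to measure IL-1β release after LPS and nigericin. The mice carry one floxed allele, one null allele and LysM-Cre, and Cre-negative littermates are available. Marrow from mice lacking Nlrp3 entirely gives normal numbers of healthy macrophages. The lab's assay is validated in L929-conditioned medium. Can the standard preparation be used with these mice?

1. Keep the flox/null mice. Cre has only one allele to remove in each cell, which usually improves deletion. This design needs more thought when losing the gene harms survival, because cells that escape deletion can then take over. Caspase-8 flox/null marrow in L929 medium has failed to give deficient macrophages, possibly for that reason, although results with caspase-8 differ between labs and need a local pilot. Here, marrow with no Nlrp3 at all grows normally, so escapers have no advantage during culture.

2. Prepare Cre-positive and Cre-negative flox/null littermates on the same day. Both groups carry the null allele, so it cannot by itself explain a difference between them.

3. Grow the marrow for about a week in the usual L929-conditioned medium, using one batch for all mice. The assay is validated in this medium, and nothing about the genotype calls for changing to high-dose recombinant M-CSF.

4. Leave out necroptosis inhibitors. There is no survival defect to rescue, and blocking RIPK1 can alter cytokine responses.

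5. Count viable cells on day 6 and replate equal numbers. Unequal density would change the amount of cytokine in each well regardless of genotype.

6. Confirm deletion in the final cells by PCR and immunoblot. Use LPS-primed cells for the blot, because priming raises NLRP3 and makes leftover protein easier to see. Cre can be incomplete even when the target is dispensable for growth.

7. Prime and stimulate as usual, including untreated and LPS-only wells. These show how much IL-1β release depends on nigericin.

If the protein is lost from the Cre-positive cells, accept the batch and continue with the standard mice and medium.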